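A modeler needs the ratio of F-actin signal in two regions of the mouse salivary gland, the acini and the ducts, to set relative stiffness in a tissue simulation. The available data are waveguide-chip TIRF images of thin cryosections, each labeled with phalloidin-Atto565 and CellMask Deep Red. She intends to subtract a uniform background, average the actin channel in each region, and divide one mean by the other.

Excitation declines with height z as I(z) = I₀ exp(−z/d), reaching only about 150 nm. Label on the chip therefore receives the greatest weight.

Write a region's mean signal as S = A + B + D, where A is tissue actin, B is uniform background and D is deposited label. Background subtraction gives the ratio (A₁ + D₁)/(A₂ + D₂), which generally differs from the required A₁/A₂.

Dense deposits arise when phalloidin is paired with CellMask, whether it carries Atto565 or Atto647N, but not with phalloidin alone. Their contribution is unknown, so no correction factor exists. It follows that D must be removed at the bench. Stain a new section without CellMask and compute (S₁ − B)/(S₂ − B).

Membranes go on an adjacent section on another chip. Their signal includes chip-bound dye, which probably bleaches fastest because it lies lowest. Illuminate through the waveguide until off-tissue brightness flattens, then record.

The premise about D has only qualitative support. Test it by comparing sections with and without CellMask, holding acquisition settings fixed.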